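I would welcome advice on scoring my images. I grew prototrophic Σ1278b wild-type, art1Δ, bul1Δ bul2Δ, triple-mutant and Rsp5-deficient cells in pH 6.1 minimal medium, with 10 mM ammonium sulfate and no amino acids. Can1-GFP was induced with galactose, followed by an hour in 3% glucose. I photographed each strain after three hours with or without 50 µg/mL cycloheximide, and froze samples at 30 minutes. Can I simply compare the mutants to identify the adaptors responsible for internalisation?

Yes, the straightforward comparison is right. It can mislead when cells are grown on proline, where cycloheximide appears to internalise Can1 without Art1 or Bul1/2 and ammonium should be the stimulus instead. It can also mislead when arginine, or possibly lysine or histidine, draws in Art1. Your cells grew on ammonium without amino acids, so neither concern applies.

Fit two concentric ellipses to every cell, with the plasma membrane lying between them. Take the mean signal in that band over the mean signal within the smaller ellipse. For each strain, compare treated cells with their untreated counterparts. Endocytosis reduces the value, and a deletion that prevents the reduction identifies a requirement.

In your medium, losing Bul1 and Bul2 should essentially abolish the response, while losing Art1 should matter little. The Rsp5-deficient strain shows what a block looks like.

Then immunoblot your frozen samples. Faint ubiquitin conjugates running above Can1-GFP should disappear in the strains that lack the responsible adaptors. Report the conclusion as applying to cycloheximide-treated cells grown on ammonium.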